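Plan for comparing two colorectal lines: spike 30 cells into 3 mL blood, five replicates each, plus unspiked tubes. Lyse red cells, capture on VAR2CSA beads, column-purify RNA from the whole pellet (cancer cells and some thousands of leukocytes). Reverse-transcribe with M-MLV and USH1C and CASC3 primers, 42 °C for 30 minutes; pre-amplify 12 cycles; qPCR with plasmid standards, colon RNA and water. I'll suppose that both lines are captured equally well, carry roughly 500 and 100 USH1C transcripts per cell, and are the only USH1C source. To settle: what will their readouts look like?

Picture one of your spiked cells. It lands in blood, sits through red-cell lysis, is spun and washed, and then waits on beads, probably for an hour or two altogether. It is detached and stressed, so could it lose its USH1C message? Stress-response transcripts can change that quickly, but an epithelial scaffold transcript is unlikely to change much, and erasing your difference would take a fivefold selective loss in the higher line. Red-cell lysis largely spares nucleated cells, and extraction buffer then halts any response.

Once released, the message could be lost on the column, but RNA from thousands of leukocytes accompanies it as a modest carrier. Thirty cells supply about 15,000 or 3,000 copies. Even if only a tenth, roughly, survive capture, extraction and reverse transcription, 1,500 or 300 enter pre-amplification. That is well clear of dropout, and twelve cycles, at most about 4,000-fold, should preserve the ratio.

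You should see both lines clearly positive for USH1C, with the higher line giving about five times the copies and crossing threshold roughly 2.3 cycles earlier. Replicates will scatter somewhat because each tube receives and retains slightly different numbers of cells. Unspiked tubes and water should be negative for USH1C, and colon RNA positive. CASC3 will come mostly from leukocytes, so it should be similar in spiked and unspiked blood. Use it to confirm RNA recovery, and compare the lines by USH1C copies per tube.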